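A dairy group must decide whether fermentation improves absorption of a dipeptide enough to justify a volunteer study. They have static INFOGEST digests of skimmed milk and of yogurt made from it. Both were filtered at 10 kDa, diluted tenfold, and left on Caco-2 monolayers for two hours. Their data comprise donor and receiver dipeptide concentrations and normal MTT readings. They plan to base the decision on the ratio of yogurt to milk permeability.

A molecule reaches the receiver either through cells or between them. For area A and donor concentration C, the initial rate is approximately A × C × (P_cell + P_gap). The desired ratio is therefore:

R = (P_cell + P_gap) for yogurt / (P_cell + P_gap) for milk.

Barrier damage raises P_gap. Unequal damage can create a difference between the foods, and equal damage can hide one, so leakage does not cancel. MTT reports metabolism and cannot reveal P_gap. Transepithelial electrical resistance (TEER) is sensitive to it, because ions use the same gaps.

A 10 kDa filtrate can sharply depress TEER at tenfold dilution even though intact enzymes have been removed. The existing ratio is thus unreliable. A 3 kDa filtrate generally spares the barrier at that dilution, which leads to this procedure.

1. Digest milk, yogurt, and water in parallel, handling them identically.
2. Clarify the finished intestinal digests at 4,500 × g for 10 minutes at 4°C.
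3. Ultrafilter at 3 kDa, using 4,000 × g for 60 minutes at 4°C. Quantify the dipeptide before and after.
4. Filter at 0.22 µm and hold at −80°C.
5. Apply to washed monolayers at 1:10 in serum-free, phenol red-free DMEM. If the medium masks the analyte, revalidate the barrier in a simpler buffer.
6. Measure TEER just before and after the two hours, including medium-only controls.

The treated resistance change reflects both digest and handling, while the control change reflects handling alone. Dividing isolates the digest:

Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Calculate R only when this and viability both reach 80% of control for both foods. Otherwise dilute further, suspecting digestive fluids if water fails and food components if only a food does. Using 1:5 requires its own test for each food. Evidence is limited and laboratories disagree, so the group should confirm these conditions on its own cells before recruiting anyone.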